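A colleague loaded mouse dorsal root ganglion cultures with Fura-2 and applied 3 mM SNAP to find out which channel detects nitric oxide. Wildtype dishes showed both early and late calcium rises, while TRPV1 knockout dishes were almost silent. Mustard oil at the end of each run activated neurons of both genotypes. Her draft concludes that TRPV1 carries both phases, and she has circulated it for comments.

The late phase may still belong to TRPA1. Deleting TRPV1 can almost eliminate TRPA1's response to SNAP while leaving strong mustard oil effective. Treat wildtype neurons with 1 µM BCTC or 100 µM AP-18, comparing amplitudes and counts. If late responses survive TRPV1 blockade by BCTC but disappear with AP-18, suspect that TRPV1 supports TRPA1. Then try restoring them in knockouts with forskolin plus m-3M3FBS. Check this before rewriting, because evidence is limited, laboratories disagree, and weak agonists such as lidocaine show no comparable collapse.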